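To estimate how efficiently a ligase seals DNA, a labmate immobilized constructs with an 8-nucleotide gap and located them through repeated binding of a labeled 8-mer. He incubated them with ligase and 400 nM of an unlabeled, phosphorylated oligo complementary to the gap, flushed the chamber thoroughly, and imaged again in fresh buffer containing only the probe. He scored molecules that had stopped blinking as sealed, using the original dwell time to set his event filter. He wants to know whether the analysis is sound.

His analysis is reasonable. Reusing a dwell time becomes risky when a complementary oligo shares the imaging solution with the probe. At a few hundred nanomolar, it can cut binding events short as well as occupy vacant gaps, even with no toehold. Reports of that effect vary among labs, so anyone imaging such a mixture should check dwell times across matched and mismatched titrations.

Here, the free oligo was flushed out before imaging. Nothing remains in solution to displace a bound probe, so gaps that are still open should keep their original kinetics.

He should go ahead with the same event filter. Divide the number of molecules that went silent by the number initially active, and correct for site loss with the usual no-ligase control. If the silent fractions are f in the sample and f₀ in the control, the corrected fraction is (f − f₀)/(1 − f₀). Record long enough for an open gap to receive many visits. Silence indicates a stably filled gap, though it does not prove that both nicks were joined.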